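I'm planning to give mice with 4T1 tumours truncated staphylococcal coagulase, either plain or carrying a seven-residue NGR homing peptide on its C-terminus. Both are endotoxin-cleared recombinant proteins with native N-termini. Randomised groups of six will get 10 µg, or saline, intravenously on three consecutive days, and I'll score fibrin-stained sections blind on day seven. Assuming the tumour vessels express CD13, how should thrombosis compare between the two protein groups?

Coagulase works by inserting its N-terminus into prothrombin, activating it without cleavage, and the resulting complex converts fibrinogen to fibrin. Both your proteins have that end intact, and a short C-terminal peptide should leave it free. Their clotting activity should therefore be similar, and the difference comes down to where they accumulate. NGR binds CD13 on tumour endothelium, concentrating the fusion on the vessel wall, while the plain protein is diluted in the circulation and cleared.

Could the plain protein clot those vessels anyway? Tumour vessels are leaky and sluggish, so some might be retained, and 4T1 tumours deposit fibrin on their own. But both groups share that background, and only one has a way to anchor the protein. Your saline group will show the baseline.

So I'd expect clearly more thrombosis with the NGR fusion, with more vessels occluded by fibrin and probably more necrosis around them. Plain coagulase should look much closer to saline. Score the fraction of vessels containing luminal thrombi, treating each mouse as one replicate.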